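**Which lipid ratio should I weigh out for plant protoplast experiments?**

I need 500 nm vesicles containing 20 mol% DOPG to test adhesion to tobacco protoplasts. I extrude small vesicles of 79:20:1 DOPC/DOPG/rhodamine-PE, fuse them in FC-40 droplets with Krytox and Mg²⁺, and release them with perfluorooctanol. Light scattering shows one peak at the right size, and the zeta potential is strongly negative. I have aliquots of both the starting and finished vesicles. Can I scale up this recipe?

**Best answer**

Change the ratio first, because your product may be around 40% DOPG. Droplet fusion and release retain DOPC and rhodamine-PE only about a third as well as DOPG, possibly because they escape into the oil. Correct size tells you nothing about this loss.

Run both aliquots by LC-MS with internal standards. Divide each lipid's final standardized signal by its initial one, then divide by the same ratio for DOPG. This gives its relative retention, rᵢ. For target fractions tᵢ, weigh out mole fractions xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ).

While you wait, assume r = 1 for DOPG and one third for the others, which suggests about 7.7% DOPG, 91.1% DOPC and 1.2% dye. Those retentions rest on limited evidence and the correction is untested, so also try 5% and 11% DOPG. Count the vesicles, since less DOPG can mean a lower yield.

Before scaling up, repeat the LC-MS on the product. Comparing zeta potential with extruded standards in the same buffer is useful support, but leftover Krytox or Mg²⁺ could shift it.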